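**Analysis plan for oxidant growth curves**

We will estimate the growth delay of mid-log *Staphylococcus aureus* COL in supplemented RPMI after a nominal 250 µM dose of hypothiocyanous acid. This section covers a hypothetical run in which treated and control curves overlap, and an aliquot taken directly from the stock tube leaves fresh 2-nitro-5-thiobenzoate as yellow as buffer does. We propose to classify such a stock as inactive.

Overlapping curves alone would not justify that classification. An active 250 µM dose causes no notable delay in supplemented RPMI, although it stalls LB cultures for about two hours.

Here, however, the stock fails to bleach the reagent before touching any medium. With a 1 cm path, molarity is ΔA412 × dilution factor / (2 × 14,150), so no absorbance loss means no detectable oxidant.

We will record the batch as inactive, exclude the run from the delay estimates, and repeat it with a freshly generated, quantified stock.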